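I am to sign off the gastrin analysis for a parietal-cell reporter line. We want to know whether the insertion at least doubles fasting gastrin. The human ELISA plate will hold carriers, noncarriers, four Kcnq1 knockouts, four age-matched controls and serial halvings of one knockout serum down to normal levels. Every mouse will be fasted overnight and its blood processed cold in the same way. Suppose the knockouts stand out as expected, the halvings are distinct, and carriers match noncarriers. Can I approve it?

I would hold back if the argument were merely that this kit has been used in mice before. By report, that history did not stop one human gastrin ELISA from reading high-gastrin mice like normal ones. An unsupported null could then lead me to overlook an insertion that disturbs acid secretion.

This plate would give me the support I need. The Kcnq1 comparison would show that the kit responds to gastrin made by a mouse, and by about the right amount. The distinct halvings would show that it can see a twofold change near normal levels, which is the size we care about. Because the reporter animals share the same fast and processing, that evidence applies to their sera too.

Matching values would therefore be real evidence against a doubling. Sending aliquots for radioimmunoassay would cost time without answering any outstanding question. I will do the standard comparison of carriers and noncarriers, state the estimate with its interval, and approve the report as showing no rise of the size we set out to detect.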